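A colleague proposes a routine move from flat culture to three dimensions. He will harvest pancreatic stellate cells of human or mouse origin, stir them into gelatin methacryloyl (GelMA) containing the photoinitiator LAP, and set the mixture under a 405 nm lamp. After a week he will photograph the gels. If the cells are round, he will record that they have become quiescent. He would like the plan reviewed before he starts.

Those round cells could be dead or injured. At gel-setting doses, LAP combined with 405 nm light halts division and kills both human and mouse pancreatic stellate cells, so photographs cannot establish quiescence.

Before harvesting, he should give the cells two hours at 37 °C in medium with 5 mM N-acetylcysteine, an antioxidant, then wash three times with phosphate-buffered saline and embed promptly. More cells will survive the week and spread, although some will still die. Approve the plan with this pretreatment added, and have him stain for live and dead cells before interpreting shape.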